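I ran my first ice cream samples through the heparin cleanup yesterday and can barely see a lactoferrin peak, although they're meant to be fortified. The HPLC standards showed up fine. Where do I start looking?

My best bet is that the lactoferrin is being lost in the cleanup. Stabilisers such as carrageenan and carboxymethylcellulose bind it in competition with heparin, calcium hinders capture, and fat fouls the column. The other strong candidate is heat, since pasteurising the mix can denature most of it, and heparin mainly captures the native protein.

To separate these, run three things through the cleanup: standard in buffer, ice cream, and ice cream spiked at the expected level before extraction. Keep the flow-through and washes.

If the buffer standard is low, check that you are loading near neutral pH and eluting with at least 1 M NaCl, and try a fresh column.

If only the spike is low, it's the matrix. Melt the sample at room temperature, dilute it about tenfold in 0.2 M phosphate at pH 8, centrifuge cold at around 10,000 g for 20 minutes, and load the layer beneath the fat at no more than 1 mL/min. Re-extract the residue and pool if needed. If recovery stays low, try phosphate at pH 6.0 with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, which together loosen matrix binding and sequester calcium. Results vary between labs and products, so repeat the spike and check that the standard still binds.

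If both recover well, ask how much lactoferrin was added and when, as the dose may simply be near your detection limit. Comparing mix from before and after pasteurisation will confirm heat damage, and the fix is to add it aseptically afterwards.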